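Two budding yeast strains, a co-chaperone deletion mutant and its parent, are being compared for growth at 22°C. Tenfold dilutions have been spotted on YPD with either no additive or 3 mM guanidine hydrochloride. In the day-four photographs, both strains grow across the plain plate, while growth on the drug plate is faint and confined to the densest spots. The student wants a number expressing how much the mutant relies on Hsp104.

Lower the dose until the parent forms isolated colonies at 22°C, and only then calculate sensitivity relative to that parent.

The reason follows from how colonies arise. Plating N cells with baseline efficiency p gives Np colonies. With drug, the parent gives Npw, where w is its relative plating efficiency. The mutant, with its own N and p, gives Npwm, where m represents its additional response. Dividing dilution-corrected counts cancels Np, so:

m = (mutant with drug / mutant without) / (parent with drug / parent without).

Reading the mutant alone assumes that w is near one. At 3 mM that is reasonable at 30°C, but at 22°C w can approach zero, especially for diluted cells, leaving m indeterminate.

Evidence for this is only qualitative, so measure w yourself at 0, 0.5, 1, 2 and 3 mM, matching temperature, density and scoring time, and recount later for slow colonies. Use the highest tolerated dose after confirming that it cures a prion reporter. Even m below one implicates Hsp104 only if deleting HSP104 reproduces the defect without drug.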